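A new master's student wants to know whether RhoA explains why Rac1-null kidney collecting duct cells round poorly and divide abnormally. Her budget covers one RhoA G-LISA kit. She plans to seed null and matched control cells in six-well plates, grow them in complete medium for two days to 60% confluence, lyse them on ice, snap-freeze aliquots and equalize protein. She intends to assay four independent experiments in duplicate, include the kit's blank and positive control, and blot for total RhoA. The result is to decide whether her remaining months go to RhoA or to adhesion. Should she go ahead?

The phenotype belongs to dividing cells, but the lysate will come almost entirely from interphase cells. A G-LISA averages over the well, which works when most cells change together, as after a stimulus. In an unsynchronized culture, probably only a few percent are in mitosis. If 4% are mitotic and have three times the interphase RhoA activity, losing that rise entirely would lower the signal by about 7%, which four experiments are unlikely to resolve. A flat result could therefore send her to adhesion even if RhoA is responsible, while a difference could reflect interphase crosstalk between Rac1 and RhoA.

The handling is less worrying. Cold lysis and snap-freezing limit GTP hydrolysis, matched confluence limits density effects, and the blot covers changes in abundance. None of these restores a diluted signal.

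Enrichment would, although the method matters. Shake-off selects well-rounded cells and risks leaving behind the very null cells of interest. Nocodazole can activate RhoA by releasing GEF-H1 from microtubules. Both methods also collect cells only once the defect is visible. Could its cause have come and gone by then? A cell starts rounding with the cortex and attachments it had in late G2, so abnormal RhoA activity at that stage could spoil the process. This is only a possibility, but neither a mixed culture nor a mitotic arrest would exclude it.

She should therefore change the samples before using the kit. Alongside her asynchronous cultures, she should hold both genotypes in G2 with the Cdk1 inhibitor RO-3306, starting at about 9 µM for 16 to 20 hours, and include thymidine-blocked G1/S cells as an earlier reference. That needs 48 wells plus controls. A DNA-content pilot should show that both lines arrest similarly, and lysis without a release period will keep them in the same phase. She can then compare genotypes within each condition. A consistent G2 difference would support working on RhoA, whereas a flat asynchronous result alone should not send her to adhesion.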